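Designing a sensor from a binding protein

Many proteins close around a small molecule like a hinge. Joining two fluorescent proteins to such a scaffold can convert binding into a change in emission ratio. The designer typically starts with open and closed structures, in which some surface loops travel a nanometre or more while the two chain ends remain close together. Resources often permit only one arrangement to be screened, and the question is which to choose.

Terminal fusion is the sensible first choice, even when the ends hardly move. Transfer efficiency follows E = 1/[1 + (r/R0)^6], where r is separation and R0^6 is proportional to the orientation factor κ², which spans 0 to 4. Rotation alone can thus produce a signal. Choosing sites by displacement overlooks this, and also overlooks the damage two large insertions can do, even where small dyes are harmless.

Place the intact scaffold between donor and acceptor, joined by short linkers. Sample orientations by pairing every native or circularly permuted donor with every corresponding form of acceptor. Compare complete spectra at low and high ligand, accepting a rise or fall in FRET provided that the peaks move reproducibly in opposition. Then optimise each linker at three, five and seven residues, confirm reversibility by donor lifetime, test competitors and calibrate at the site of use.

The mechanism is likely rather than proven, and the architectures have seldom been compared directly. If screening fails, or function requires free termini, use exposed loops distant from the pocket.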